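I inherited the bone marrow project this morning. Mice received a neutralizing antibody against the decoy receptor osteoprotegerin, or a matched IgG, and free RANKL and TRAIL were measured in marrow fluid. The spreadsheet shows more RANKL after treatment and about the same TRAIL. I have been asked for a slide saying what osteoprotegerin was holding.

I can't interpret TRAIL until I know this antibody knocks it loose. "Neutralizing" doesn't promise that, and neither would a binding surface shared with RANKL. TRAIL might simply still be attached.

I'll preload immobilized osteoprotegerin with each ligand separately, then add antibody or isotype while keeping the ligand concentration fixed. After washing, I'll detect what remains and calculate release from background-corrected readings as 1 − (antibody / isotype).

If TRAIL comes off, I can suggest a small pool or quick clearance. If it stays, I'll measure the complexes directly. Meanwhile, my slide will call TRAIL unresolved.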